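A protein chemist would naturally assume that once a solubility tag is cut off, any protein able to form droplets will soon do so. Yet weakly interacting variants can stay clear for twelve hours, probably because droplets are slow to get started, and early images label them incapable.

Similarly, the drug Yoda1 dehydrates red cells within minutes in calcium-rich saline, but needs hours in culture medium, where prompt sampling makes it look inactive. Both measurements end before a slow response has shown itself.

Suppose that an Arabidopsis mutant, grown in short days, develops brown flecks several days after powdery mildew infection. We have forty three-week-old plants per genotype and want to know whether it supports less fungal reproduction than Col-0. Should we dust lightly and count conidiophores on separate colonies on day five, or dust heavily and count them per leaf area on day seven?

Here too, one deadline may precede the response. The flecks correspond to the late droplets, and because mildew needs living tissue, counting before they form could make a resistant plant look susceptible. Waiting is only part of the remedy, however, since lightly dusted leaves may take a week to show lesions, against four days for heavily dusted ones.

Take the second course, because resistance linked to late necrosis probably depends on inoculum density. Inoculate both genotypes together at about 100 conidia/mm². On day seven, stain leaves from at least ten plants each with trypan blue and count conidiophores per mm², including necrotic fields. Keep a set at 1 conidium/mm², scored per colony on day five, to test for earlier resistance.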